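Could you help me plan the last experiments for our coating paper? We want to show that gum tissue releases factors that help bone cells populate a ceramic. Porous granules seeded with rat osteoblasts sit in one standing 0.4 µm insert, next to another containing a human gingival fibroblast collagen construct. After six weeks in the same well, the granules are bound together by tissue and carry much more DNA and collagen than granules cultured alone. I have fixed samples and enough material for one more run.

Most people would begin with a cytokine panel on the medium. However, finding secreted factors would not tell you who built the tissue around those granules. Fibroblasts from a collagen construct can enter a nearby insert in about half your culture period, bringing their own DNA and making their own collagen. Support for this is limited and inconsistent across laboratories, so treat it as something to test.

Start with the fixed samples, because they can change the paper's conclusion. Stain whole clumps or sections, including the binding tissue, for a human-specific nuclear antigen. Process gingival constructs and unexposed rat-seeded granules identically as positive and negative controls. Human cells on the granules would mean that your bulk measurements cannot be credited to osteoblasts alone. Collagen I staining cannot settle this, as both populations make it.

Then organize the remaining run as follows.

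1. At setup, retain the species difference. Add granules beside cell-free gel, and constructs beside empty inserts. A colonized blank proves that cells traveled, but a bare one cannot exclude attraction to seeded granules.
2. Include a group fed filtered gingival conditioned medium. Improvement there argues that contact is unnecessary. No improvement could reflect labile factors or a need for dialogue between the tissues.
3. If the archived samples contain human cells, try hanging inserts or replace the plate at each feeding. These remedies are unvalidated, so continue checking.
4. Survey granules, walls and floors weekly. Because ceramic obscures the view, fix spare wells in weeks two and three, and record whether gains appear before human cells do.
5. At the endpoint, take pictures before moving or washing anything. Apply a nuclear stain to the floor and both membrane surfaces, and repeat the human stain on the granules.
6. Give the proportion of affected wells, and present the outcome both with and without them.

Should separation remain unconfirmed, say that co-culture increased tissue on the granules, and that contact and a gingival contribution were not ruled out.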